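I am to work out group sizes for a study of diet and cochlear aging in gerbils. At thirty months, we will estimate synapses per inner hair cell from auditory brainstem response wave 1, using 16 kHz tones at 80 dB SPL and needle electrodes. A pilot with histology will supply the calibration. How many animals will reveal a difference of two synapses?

My answer depends on prediction error, and that rests on a single strong stimulus. Driving a system hard may conceal partial damage, because weak inputs may suffer more and strong ones draw in neighbouring regions. Here, distant parts of the cochlea could pad wave 1. I would get a loose calibration and order more gerbils than necessary.

In mice with broad synapse loss, amplitude at 60 dB SPL predicts counts better than amplitude at 80 or growth slopes, even with varied thresholds. For gerbils I can only suspect as much, so the pilot should record 60, 70 and 80, with extra averages for the poorest ears. I'll compare each against histology by repeated ten-fold cross-validation, grouping by animal and choosing levels within training folds. Then I'll calculate group sizes from the spread of held-out estimates among similarly treated gerbils, allowing for how much the calibration shrinks a true difference of two synapses.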